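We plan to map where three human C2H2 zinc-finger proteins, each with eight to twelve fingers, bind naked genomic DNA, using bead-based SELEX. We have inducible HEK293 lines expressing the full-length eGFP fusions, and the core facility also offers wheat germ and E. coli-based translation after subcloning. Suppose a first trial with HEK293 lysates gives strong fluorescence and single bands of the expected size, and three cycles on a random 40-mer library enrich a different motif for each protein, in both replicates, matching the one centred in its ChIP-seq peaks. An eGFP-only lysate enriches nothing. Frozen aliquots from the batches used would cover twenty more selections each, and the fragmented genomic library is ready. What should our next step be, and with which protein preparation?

Your trial has already tested most of what the genomic experiment needs. Fluorescence and single bands of the expected size suggest intact fusions, and reproducible enrichment shows that the preparations contain sequence-specific binding activity. The remaining question is whether that activity belongs to your proteins, given everything else a HEK293 lysate contains.

An endogenous factor sticking to the beads or tag should have appeared with eGFP alone, and would tend to give the same motif in all three selections. Neither happened. A partner recruited by each fusion is harder to exclude formally, since it could also contribute to ChIP-seq peaks. But that would require three different partners to survive washing and dominate selection over proteins with eight to twelve fingers of their own. Direct binding is much the simpler reading.

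Lysate also brings some human DNA, which is more relevant once the library itself is human. Provided your library already carries its adapters, those stray fragments should not amplify. Residual histones are unlikely to assemble much chromatin on added DNA during a short incubation with washed beads.

Wheat germ or E. coli translation would remove human partners, but would cost you subcloning and introduce fresh uncertainty about whether long zinc-finger proteins emerge complete and folded. You would be replacing material that works with material that needs validating again. Supply gives you no reason to switch, with twenty selections available for each protein from the same batches.

What does change now is the library. Genomic fragments vary in abundance and amplification efficiency, particularly around repeats and GC-rich regions, so the clean background with random 40-mers may not carry over entirely.

I would go straight to the genomic selections in duplicate, using the frozen HEK293 aliquots and the binding conditions from your trial. Sequence the starting library and carry the eGFP-only lysate through the same cycles, so that peaks are called against both. I am confident this is the right preparation, though less sure how completely the selection will recover weak sites.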